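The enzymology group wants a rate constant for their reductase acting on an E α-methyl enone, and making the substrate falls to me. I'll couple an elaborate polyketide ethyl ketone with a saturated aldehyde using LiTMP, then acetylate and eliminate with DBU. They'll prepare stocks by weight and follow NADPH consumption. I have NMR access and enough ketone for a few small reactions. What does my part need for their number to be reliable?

Any Z isomer would be weighed as substrate and could distort their rate. I can't rely on DBU to prevent that. In this chemistry, enolizing above −30 °C leaves about one quarter Z, whereas going no higher than −50 °C gives excellent E selectivity.

I'll deprotonate at −78 °C with an internal thermocouple and stop warming at −50 °C. Since precedents are sparse, I'll also carry a small, otherwise matched run warmed above −30 °C through elimination and compare crude NMR ratios. If warming adds Z, all assay batches stay cold. I'll hand over only verified E material.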